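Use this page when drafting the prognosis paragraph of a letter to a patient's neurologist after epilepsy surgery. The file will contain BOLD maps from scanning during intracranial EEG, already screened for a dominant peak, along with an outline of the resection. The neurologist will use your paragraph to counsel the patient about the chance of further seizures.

1. Inspect all significant clusters, because electrode artefact may push the real focus below first place.
2. Write "suggests poor outcome" only when none was resected. Warning about every spared peak could needlessly alarm about one in three of those warned.
3. Write "indeterminate" when the peak remains but a weaker cluster, or part of the main one, was removed. Good outcomes are common after removal of a weaker cluster, though never assured.
4. Check this wording against past patients' outcomes first, since evidence is limited and centres disagree.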